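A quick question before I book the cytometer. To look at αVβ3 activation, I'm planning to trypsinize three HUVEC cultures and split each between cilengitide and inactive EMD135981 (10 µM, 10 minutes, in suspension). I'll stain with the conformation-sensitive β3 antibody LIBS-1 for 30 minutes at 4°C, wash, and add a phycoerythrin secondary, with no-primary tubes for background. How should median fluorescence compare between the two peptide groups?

The thing that sets the direction is that LIBS-1 recognises a ligand-induced binding site, an epitope on β3 that becomes exposed when the integrin binds ligand and opens up. Cilengitide is called an antagonist because it competes with matrix proteins, but it does that by sitting in the RGD pocket as a ligand itself. So it should push αVβ3 into the conformation that the antibody sees. At 10 µM it is far above its nanomolar affinity, and ten minutes is plenty for binding. EMD135981 should leave the receptor essentially at rest. Having the cells in suspension helps too, because there is little matrix engagement to raise the baseline.

Could a difference in staining just reflect a different number of receptors on the surface? The drug would have to deliver a lot of extra αVβ3 within ten minutes. That is far too short for meaningful new synthesis, recycling should shift the total only modestly, and trafficking largely stops once the cells are at 4°C. Any ligand-driven internalisation would lower the signal, which works against the increase we expect. Each pair also comes from the same trypsinized suspension, so both halves start with the same receptor numbers and the same protease exposure. I don't see receptor number changing the reading.

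So I'd expect clearly higher median fluorescence with cilengitide in all three cultures, with the whole population shifting to the right. The EMD135981 samples should sit low, though probably somewhat above the no-primary tubes. I wouldn't put a firm number on the fold change, since it depends heavily on that baseline. Use your usual calcium- and magnesium-containing buffer for binding, subtract the no-primary background, and compare the peptides as pairs within each culture. The increase will report αVβ3 adopting its ligand-occupied, active-like conformation. Go ahead and book the cytometer.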